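A worm species that frozen parasite spores fail to infect is easily mislabelled resistant, especially when the usual host succumbs. Yet fresh spores may infect it. Storage probably weakens them, through freezing or age, in a way that an easy host conceals. Conveniently handled material can pass for fresh while lacking something delicate.

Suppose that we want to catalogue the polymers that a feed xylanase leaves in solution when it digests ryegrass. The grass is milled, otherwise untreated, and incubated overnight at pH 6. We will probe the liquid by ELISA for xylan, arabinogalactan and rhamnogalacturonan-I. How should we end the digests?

Stopping usually involves a temperature extreme, which may spare only a mixture's tougher parts.

| Worm survey | Grass digest |
|---|---|
| Frozen storage | Customary boiling |
| Reassuring control host | Identically boiled controls |
| Host overlooked | Polymer overlooked |

The catalogue could come out short, though here the danger is heat. Five minutes at 95 °C can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal from un-pretreated grass, probably by precipitating protein-linked glycans.

Ice the digests for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, filter, and snap-freeze for storage at −80 °C. Use heat only where heated and unheated no-enzyme controls agree.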